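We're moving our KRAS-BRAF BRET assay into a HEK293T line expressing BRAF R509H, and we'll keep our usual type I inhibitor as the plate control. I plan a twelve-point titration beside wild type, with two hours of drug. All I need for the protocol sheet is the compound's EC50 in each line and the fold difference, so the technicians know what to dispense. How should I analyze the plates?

The usual approach is to compare fitted EC50 values, and it misleads when the shift is credited to lost dimers, since R509H can also weaken type I inhibitor binding. Your protocol sheet assigns no mechanism, however. The dose each line needs is the same whatever causes the shift.

Subtract each line's vehicle signal, fit four-parameter curves and divide the mutant EC50 by the wild-type EC50. If the mutant curve never levels off, report a lower bound. Put those values on the sheet and choose each control dose from its own curve.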